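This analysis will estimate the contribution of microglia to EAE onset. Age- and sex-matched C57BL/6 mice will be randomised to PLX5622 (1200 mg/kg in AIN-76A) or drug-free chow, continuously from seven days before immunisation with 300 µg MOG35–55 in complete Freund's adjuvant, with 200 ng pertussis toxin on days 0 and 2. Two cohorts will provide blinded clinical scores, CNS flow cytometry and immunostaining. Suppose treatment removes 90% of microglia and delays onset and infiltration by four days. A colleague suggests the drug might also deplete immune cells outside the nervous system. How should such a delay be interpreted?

Your colleague's concern turns on what makes PLX5622 a microglial tool. It inhibits CSF1R throughout the body, and its effects can reasonably be assigned to microglia when the process under study is confined to the brain and peripheral myeloid cells have little to do. Active EAE lacks that property. Its timing depends on antigen presentation in draining lymph nodes, reactivation of T cells at the CNS borders, and recruitment of monocytes.

At this dose, the drug also reduces several tissue macrophage populations and can alter monocyte and dendritic cell subsets. Because you start seven days before immunisation, those changes will be present during priming. They need not be dramatic. If the effector pool doubles roughly daily, a two- to fourfold shortfall would cost one or two days, and slower expansion or weaker differentiation could add more. That is the same order as your four-day delay.

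Meningeal and perivascular macrophages also depend on CSF1R and are likely to be substantially depleted, at the very sites where infiltration begins. Your CNS cytometry and staining cannot separate these explanations, since weaker priming, altered border cells and missing microglia all predict later infiltration and later signs. The 90% depletion confirms that the drug worked, but does not identify which loss mattered.

I would report that systemic CSF1R inhibition delays EAE onset by about four days, with the microglial share undetermined. To narrow it down, measure myeloid subsets and MOG-specific Th1 and Th17 responses in draining nodes and spleen at around days 7 to 9. Then transfer T cells from untreated immunised donors into treated and untreated recipients, and compare cells from treated and untreated donors in untreated recipients. A delay that persists with normally primed cells would place the effect after priming, although assigning it to microglia would still require a more selective manipulation that spares border macrophages and monocytes.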